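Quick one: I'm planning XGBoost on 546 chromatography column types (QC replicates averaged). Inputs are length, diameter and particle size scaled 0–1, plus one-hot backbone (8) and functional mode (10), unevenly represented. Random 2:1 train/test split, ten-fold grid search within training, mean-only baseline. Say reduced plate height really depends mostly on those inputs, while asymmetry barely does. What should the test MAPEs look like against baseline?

Each QC peak yields a plate height and an asymmetry. Averaging removes much of the packing-to-packing scatter while retaining differences between column types, and it prevents replicates from straddling the split. Scaling and one-hot encoding lose no relevant information, so real dependence reaches the model.

The split leaves 364 types for training and 182 for testing. An unlucky draw could leave a rare backbone poorly learned, but rare categories also contribute few test entries. Sampling uncertainty in MAPE should be roughly 5–10% of its value, and model and baseline face the same entries. That could flip a marginal advantage, but is unlikely to erase a strong one.

Finally, MAPE divides each error by the observed value. Asymmetry usually lies in a narrow band near one, so even guessing the mean can score well. The baseline already accounts for this.

Reduced plate height should therefore have a test MAPE clearly below its baseline, roughly half if the model explains three quarters of the variance. Asymmetry should land close to its baseline, slightly better or worse. Its raw MAPE may still be the smaller of the two, so each target should be judged by improvement over its own baseline.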